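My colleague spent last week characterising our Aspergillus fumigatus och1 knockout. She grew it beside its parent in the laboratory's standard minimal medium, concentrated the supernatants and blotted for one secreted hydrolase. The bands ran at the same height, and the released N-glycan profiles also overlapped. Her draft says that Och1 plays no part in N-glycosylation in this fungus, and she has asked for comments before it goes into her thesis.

The conclusion does not follow, because the parent makes no detectable Och1-dependent glycans in minimal medium. The knockout had nothing visible to lose. These glycans appear in Sabouraud broth, probably because expression depends on the medium. The blot used the same cultures and followed just one protein, so it cannot settle the matter either. I recommend repeating the work as follows.

1. Above all, grow Sabouraud cultures alongside the minimal ones, for three days at 37 °C. Each litre takes 40 g glucose, 5 g pancreatic casein digest and 5 g peptone, adjusted to pH 5.6. This recipe avoids yeast extract and its mannoproteins.
2. Add a knockout complemented with och1 under a constitutive promoter such as gpdA. It should make the products in either medium, though perhaps in unnatural amounts.
3. Fill every broth flask from one batch, and take sterile broth through the whole preparation. Foreign glycans should then turn up in the blank and knockout too.
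4. Release glycans from all the secreted protein and run them against standards from Man5 to Man9. Expect these cores to dominate, mostly bearing one galactofuranose. Look for additional peaks, including far beyond the largest standard.
5. Credit Och1 with a peak only when the parent has it, the knockout and blank lack it, and complementation brings it back.

Should extra peaks appear solely with constitutive expression, she has a functional enzyme that her conditions probably fail to induce, and should try more media. Should all three strains match, she needs to check expression and consider redundancy.

The medium effect is known for only one strain background and two media, so her own parent is the check. Its size and trigger are unknown, and the incubation conditions are not optimised. Any claim of outer chains will also need mass spectrometry and mannosidase digestion.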